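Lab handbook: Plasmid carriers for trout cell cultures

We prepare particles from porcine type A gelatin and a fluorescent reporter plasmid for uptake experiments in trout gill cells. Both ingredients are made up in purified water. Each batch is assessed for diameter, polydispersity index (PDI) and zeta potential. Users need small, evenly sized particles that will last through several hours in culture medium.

Cool the dissolved gelatin to 37 °C before it touches the plasmid.

1. Dissolve gelatin at 55 °C, then equilibrate it and 100 µg/mL plasmid at 37 °C, near pH 6. Using it straight from the hot bath can more than double the diameter and greatly broadens the distribution.
2. Add DNA to equal volumes of gelatin at 2–10 mg/mL, and vortex at full speed for one minute. This covers mass ratios of 20:1 to 100:1, because the neutral point depends on the materials.
3. Select a measured ratio slightly off zero zeta potential, aiming for 150–200 nm and a PDI near 0.2. Never interpolate, because neutral particles between two good ratios can clump.
4. Give the assembled particles four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. Heat now stabilizes them, avoiding crosslinkers that could bind DNA.
5. Count particles by nanoparticle tracking before and after four hours in medium at 37 °C, and also at your culture temperature. Evidence for cycling is limited, and substantial losses remain likely.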